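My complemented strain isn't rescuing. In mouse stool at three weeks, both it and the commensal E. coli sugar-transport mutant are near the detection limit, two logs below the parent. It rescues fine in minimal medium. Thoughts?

If you complemented on a plasmid, my bet is that it was lost without selection in the gut.

1. Patch 50 or so recovered colonies onto the plasmid's antibiotic, enriching first if necessary. If most are sensitive, switch to a single copy at attTn7 under the native promoter.

2. Stool may understate rescue, since a complement can shed poorly yet match the parent internally. At necropsy, plate proximal small intestine, ileum, cecum and colon contents separately, including stool-negative mice, and compare all three strains by segment.

3. If the construct is retained or already chromosomal and gut counts are low too, suspect the expression level, since excess transporter is costly, or polarity on downstream genes needed only in vivo. Repairing the native locus addresses both.

4. If repair doesn't rescue, suspect a secondary mutation. Sequence the mutant and parent, which is worth doing before using more mice, and remake the deletion if needed.

Next time, compete each against the parent and sample on days 1, 3, 7, 14 and 21. Early rescue that fades suggests plasmid loss.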